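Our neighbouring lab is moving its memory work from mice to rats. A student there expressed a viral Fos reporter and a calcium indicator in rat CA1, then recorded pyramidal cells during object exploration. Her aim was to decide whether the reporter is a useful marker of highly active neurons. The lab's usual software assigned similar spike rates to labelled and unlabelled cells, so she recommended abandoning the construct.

The recommendation is premature, because she has not established that the software counts both groups equally well. In mouse slices, Fos-induced CA1 pyramidal cells respond to a given number of spikes with smaller calcium transients than non-induced cells. If her rats share this property, a reporter that successfully marks faster-firing neurons could produce exactly her result. Normal decay times and membrane properties would not reveal the problem.

The mouse evidence is sparse and its mechanism unknown, so she cannot assume that it extends to another species or construct. She can settle the matter in rat slices prepared with her own viruses. She should drive known single spikes and bursts in adjacent labelled and unlabelled cells while imaging, and calculate g as labelled integrated ΔF/F per spike divided by unlabelled integrated ΔF/F per spike.

With near-linear responses, relative firing equals the labelled-to-unlabelled ratio of integrated ΔF/F per second divided by g. If g is close to one, and her software recovers spikes equally from both groups at realistic noise levels, her original reading stands.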